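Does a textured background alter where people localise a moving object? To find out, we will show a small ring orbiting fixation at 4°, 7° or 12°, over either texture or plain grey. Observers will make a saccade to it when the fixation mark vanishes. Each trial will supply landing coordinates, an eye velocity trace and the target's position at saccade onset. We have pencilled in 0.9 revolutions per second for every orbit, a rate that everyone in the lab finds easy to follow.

A hasty analysis would conclude that targets are seen displaced towards fixation, especially on the widest orbit. Yet saccades undershoot even easily tracked targets, apparently because of how the movement is programmed. The speed limit must therefore be derived from the response.

Each revolution covers 2πR degrees, so f revolutions per second produce a linear speed v = 2πRf. Write the saccade's amplitude as A = gR. Empirically, the gain g is about 0.95 at rest and decays with speed:

g ≈ 0.39 + 0.56 exp(−0.010v).

Equal rates thus give unequal gains. At 0.9 rev/s, expect to lose about a sixth of the radius at 4° and a third at 12°.

Now require gain to stay above a chosen g_min. Subtracting 0.39, dividing by 0.56 and taking logarithms gives

v ≤ −100 ln[(g_min − 0.39)/0.56].

The curve has no natural threshold, so g_min reflects your tolerance. Taking 0.85 gives about 20°/s, and therefore

f_max ≈ 20/(2πR).

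The three orbits permit about 0.80, 0.45 and 0.26 rev/s. Only the last satisfies all three at once.

This derivation assumes a single curve across radii, which is less certain than the undershoot itself. Test it with stationary targets and speeds straddling each limit. Remove the target at saccade onset so that landing errors drive little adaptation. Include short saccades, since selecting landings near the orbit inflates gain. Re-estimate the curve with observer random effects, try an additional radius term, and update the limits.

Next, verify each observer's gain and dynamics. Stationary trials determine a in peak velocity = a√A, and moving trials below that relation are abnormally slow.

Direction is the remaining coordinate and needs separate treatment. At 12° and up to 0.5 rev/s, it trails by about 80 ms, or 360f × 0.08 degrees. Faster motion gives widely differing individual lags. Combining fixed and speed-dependent scatter gives a standard deviation near √[6.5² + (360f × 0.087)²], about 10° at 0.26 rev/s.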